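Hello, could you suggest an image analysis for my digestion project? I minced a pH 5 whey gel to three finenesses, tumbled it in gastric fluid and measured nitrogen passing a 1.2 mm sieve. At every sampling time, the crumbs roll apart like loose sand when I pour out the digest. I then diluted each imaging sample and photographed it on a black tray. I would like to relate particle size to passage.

Go ahead and measure individual particles in your diluted photographs. Dilution misleads when a sticky gel, such as pH 3 whey, forms clumps that survive tumbling and lodge on the sieve. That calls for imaging undisturbed digesta first. Your crumbs already roll apart in their own fluid, so the camera and sieve meet the same objects.

Calibrate the scale, separate touching outlines and calculate d = 2√(area/π). For each mince and time, plot the share of area in particles above 1.2 mm against nitrogen passage. You need no additional imaging.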